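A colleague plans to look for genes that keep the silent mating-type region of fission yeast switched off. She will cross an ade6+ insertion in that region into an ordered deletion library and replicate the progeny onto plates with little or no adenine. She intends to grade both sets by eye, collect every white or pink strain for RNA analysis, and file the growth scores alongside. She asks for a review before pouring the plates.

Make growth without adenine the provisional selection criterion, and compare it with colour before committing to RNA work. With ade6+ in the centromeric outer repeats, both readouts catch strong defects about equally well, but the intermediate growers are richer in known silencing genes than the pink strains. There, selecting by colour nearly doubles the list without recovering more known genes. That advantage is not established at the mating-type region, so her own plates must settle it.

She should include wild-type, strong and mild controls suited to this locus, and check that the mild one stands apart from wild type. After grading each readout into four classes, she should calculate the proportion of strains in each class that lack a known mating-type silencing gene. The two strongest growth classes are a starting list, to be extended until known genes stop appearing and checked for mild mutants.

Candidates then need PCR verification and RT-qPCR of native transcripts from the silent region. I recommend proceeding by growth, switching only if her known genes favour colour.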